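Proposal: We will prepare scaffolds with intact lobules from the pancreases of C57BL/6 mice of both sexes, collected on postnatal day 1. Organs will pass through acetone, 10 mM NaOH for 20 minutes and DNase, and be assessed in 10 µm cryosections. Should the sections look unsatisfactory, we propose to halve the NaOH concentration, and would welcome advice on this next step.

Review: The fallback changes how the cells are extracted, but assumes that what remains is self-supporting. If a material is propped up by the very thing being extracted, every successful extraction takes away the prop.

This is probably the position of pancreatic matrix a day after birth. Your starting treatment is already mild, yet it leaves dense scaffolds with broken basement membranes. Further dilution is likely to use up litters, and might persuade you that intact lobules are unobtainable.

Please stabilize the tissue beforehand, and make this the primary method. Agitate fresh organs for 5 minutes at room temperature in newly prepared 5 mM EDC crosslinker in 0.1 M MES, pH 4.7, and rinse well before the acetone. This preserves lobules while permitting cell removal. Include native and uncrosslinked controls, look for continuous laminin, and confirm that E-cadherin disappears along with the nuclei, since too much crosslinking could tether cell-surface proteins.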